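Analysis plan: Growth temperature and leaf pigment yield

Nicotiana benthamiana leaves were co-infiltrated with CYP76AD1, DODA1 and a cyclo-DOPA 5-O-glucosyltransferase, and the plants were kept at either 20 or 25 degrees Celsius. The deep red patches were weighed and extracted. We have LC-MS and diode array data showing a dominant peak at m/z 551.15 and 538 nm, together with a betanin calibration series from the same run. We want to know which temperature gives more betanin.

Product identity would need extra work if these leaves had received only CYP76AD1 and DODA1. A host enzyme then adds the sugar, probably at position 6 of betanidin, and limited evidence points to gomphrenin I as the main product. Because it shares betanin's mass and visible absorbance, that situation calls for retention times against both standards.

Our infiltration included a 5-O-glucosyltransferase, which directs the pathway to betanin. Essentially no gomphrenin I is expected, so we will quantify in the usual way with the existing standard.

1. We will assign betanin by agreement with the calibrant's retention time, mass and spectrum.
2. We will integrate it at 538 nm and list any isobetanin separately.
3. We will read concentrations from the calibration line. Micrograms per milliliter, multiplied by extract volume in milliliters and any dilution factor, then divided by fresh mass in grams, gives milligrams per kilogram.
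4. We will average leaves within each plant and report the difference between temperatures with a confidence interval, accounting for growth batch.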